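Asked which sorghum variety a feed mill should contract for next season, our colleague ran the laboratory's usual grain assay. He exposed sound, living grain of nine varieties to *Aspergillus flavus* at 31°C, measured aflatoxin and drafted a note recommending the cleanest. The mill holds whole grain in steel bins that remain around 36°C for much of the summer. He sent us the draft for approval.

The natural first move is to check his replicates and approve the winner. Yet even perfect replication at 31°C cannot show what happens in those bins. Resistance depends partly on living tissue, which has its own response to heat. A maize line that looks excellent at 31°C can carry as much aflatoxin as a susceptible line at 35°C, because the fungus stays active as the resistance gives way. Few lines support that finding, and sorghum needs checking directly.

He should rerun his shortlist at 31°C and 36°C simultaneously, with matched moisture, duration and local isolate, using three replicates in each of two runs. Both settings need resistant and susceptible checks, plus killed grain to reveal whether heat is simply suppressing the fungus. Checks that differ at 31°C but meet at 36°C may signal real failure, so those data must stay.

He should then analyse log toxin for variety, temperature and their interaction, and recommend the variety with the lowest worst-case mean. If all do badly hot, the mill needs other candidates.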